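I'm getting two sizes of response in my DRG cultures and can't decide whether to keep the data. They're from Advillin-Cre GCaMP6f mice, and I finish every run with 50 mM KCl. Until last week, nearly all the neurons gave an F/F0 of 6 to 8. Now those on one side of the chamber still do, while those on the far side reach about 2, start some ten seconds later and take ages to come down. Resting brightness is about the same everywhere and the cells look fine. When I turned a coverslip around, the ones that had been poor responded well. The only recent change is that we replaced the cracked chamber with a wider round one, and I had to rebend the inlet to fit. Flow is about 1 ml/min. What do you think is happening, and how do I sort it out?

This is almost certainly poor solution exchange in the new chamber. The flow is probably running straight from inlet to outlet, so KCl reaches the far side late and diluted, then lingers. Turning the coverslip showed that the problem follows position and the neurons are fine.

To confirm it, perfuse fluorescein or food dye over a blank coverslip and watch both sides fill and clear. Put the inlet directly opposite the outlet, aimed across the cells, lower the bath to 1 to 2 mm deep, and raise the flow to 2 to 3 ml/min. If a stagnant patch remains, fit a diamond-shaped or slotted insert, or go back to the old chamber design. A local perfusion tip a few hundred micrometres from the field also works. Aim for dye to arrive within a second or two everywhere you image, then check with KCl on both sides.

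Keep the earlier data. From the new chamber, exclude far-side recordings from comparisons of amplitude, kinetics and percentage responding, since your test agonists were probably diluted too. Normalising to KCl won't rescue them, because the two responses depend differently on concentration. Near-side recordings are usable if their KCl onset and washout match your older runs. Exclude by position or timing rather than response size, and photograph the inlet once it works.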